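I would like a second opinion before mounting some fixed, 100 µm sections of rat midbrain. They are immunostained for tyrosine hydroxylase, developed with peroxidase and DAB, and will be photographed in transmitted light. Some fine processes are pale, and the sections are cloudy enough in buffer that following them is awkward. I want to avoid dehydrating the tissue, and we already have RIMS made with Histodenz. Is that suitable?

RIMS is the usual first choice for aqueous clearing, and you can go ahead with it. Its high iohexol content becomes a concern when a weak signal comes from a xanthene fluorophore, such as Alexa Fluor 488, because iohexol dims those dyes. Your DAB deposit is seen by the light it blocks, so there is no fluorescence to lose and no reason to reformulate. Wash the sections, leave them in RIMS until evenly clear, and mount them in it with a spacer. Then set up Köhler illumination and collect your focal series.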